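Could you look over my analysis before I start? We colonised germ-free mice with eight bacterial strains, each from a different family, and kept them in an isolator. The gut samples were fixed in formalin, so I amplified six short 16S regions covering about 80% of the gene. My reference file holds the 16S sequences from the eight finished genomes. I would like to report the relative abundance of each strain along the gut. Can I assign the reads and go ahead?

Short amplicons identify a reference only when no other candidate matches it at every sequenced base. That becomes a problem in a large unclustered database such as Greengenes, where close relatives are so plentiful that even six regions leave roughly 60% of entries non-unique.

Your candidates are eight known strains from eight families. Their genes differ at many positions throughout the variable regions, so you can go ahead with ordinary assignment.

1. Sort the reads into regions by primer, trim the primers and filter for quality.
2. Match the reads to your reference file, keeping each genome's 16S copies under one strain label.
3. Fit one abundance vector across all regions by maximum likelihood, allowing for any region that a strain's primer mismatches prevent from amplifying.
4. Divide by each strain's 16S copy number and renormalise if you want approximate cell proportions.

Inspect extraction blanks and unmatched reads for contamination as you normally would. You can then report abundances by strain, with no allowance needed for indistinguishable references.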